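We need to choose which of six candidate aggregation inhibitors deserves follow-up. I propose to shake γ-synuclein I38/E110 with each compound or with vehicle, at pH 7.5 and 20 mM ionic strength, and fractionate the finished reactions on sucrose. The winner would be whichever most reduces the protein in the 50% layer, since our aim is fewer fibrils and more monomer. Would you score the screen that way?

I would change the score, because that layer holds oligomers along with fibrils. Expect about a third of the untreated protein to resist pelleting while still running there. If a compound turned fibrils into those oligomers, your readout would barely move.

For each reaction, retain an input sample and clear the remainder in buffer at 100,000g for 30 minutes. With s as the fraction of input still suspended, 1 − s measures fibrils plus other large aggregates. Move the supernatant directly to a 10–50% sucrose gradient for 4 hours at 113,000g, running monomer and fibril markers in parallel. Once you have checked recovery, calculate m, the monomer zone's fraction of the recovered protein. Estimate monomer as s × m and oligomer as s × (1 − m).

If short fibril fragments escape the clearing spin, they will pad your oligomer figure. Examine the supernatant's 50% material by negative-stain EM and revalidate that spin wherever you find them.

Advance the compound that best lowers the pelletable share while raising monomer relative to vehicle.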